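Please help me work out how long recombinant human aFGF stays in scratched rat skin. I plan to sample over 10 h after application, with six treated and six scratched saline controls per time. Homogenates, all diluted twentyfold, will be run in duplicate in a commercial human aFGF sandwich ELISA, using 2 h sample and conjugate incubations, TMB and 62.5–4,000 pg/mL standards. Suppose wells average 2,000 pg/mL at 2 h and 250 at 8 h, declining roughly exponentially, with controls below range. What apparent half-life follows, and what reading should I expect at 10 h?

Let's start with the fall from 2,000 to 250 pg/mL, which is three halvings in six hours, and see whether any step could have manufactured it.

First we have the antibodies. Could they recognise rat aFGF, related growth factors or insulin? Rat aFGF is very similar to the human protein, but our scratched controls contain the same endogenous material at each time and read below range. Even if we subtract a full 62.5 pg/mL from both readings, the half-life only shifts to about 1.8 hours. Blocking without signal would escape those controls, but insulin is structurally unrelated, and other FGFs diluted twentyfold are unlikely to occupy much capture antibody. A constant fractional suppression would cancel anyway.

Next we have the homogeniser, tubes and diluent. Homogenising releases proteases, plastic adsorbs dilute protein, and discarded debris can carry away aFGF bound to heparan sulfate. These can all reduce recovery, but we would need recovery to change about twofold between the times to add or remove one halving. With identical cold processing and the same dilution throughout, we have little reason to expect that, though our result describes the extractable protein.

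Then we have the plate. Could aFGF, which is only modestly stable, deteriorate during the two-hour incubations? Some might, but the standards and every time point get the same exposure. Washing removes tissue proteases and blood peroxidase activity before the conjugate and TMB go in, and the controls show no appreciable stray colour. Nothing there should create a slope.

So we get an apparent half-life of about 2 hours for extractable, immunoreactive aFGF, with a rate constant near 0.35 per hour. One more halving gives about 125 pg/mL in the well at 10 hours, or 2.5 ng/mL in the undiluted homogenate. That is twice our lowest standard, so the twentyfold dilution should still work.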